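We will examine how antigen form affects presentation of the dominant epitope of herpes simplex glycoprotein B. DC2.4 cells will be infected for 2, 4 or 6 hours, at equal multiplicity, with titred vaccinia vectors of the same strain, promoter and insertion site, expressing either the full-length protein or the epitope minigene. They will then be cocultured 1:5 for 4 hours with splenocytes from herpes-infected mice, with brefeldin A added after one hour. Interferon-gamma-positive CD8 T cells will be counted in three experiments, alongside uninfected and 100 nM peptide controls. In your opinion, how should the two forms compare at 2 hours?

The comparison turns on how quickly each construct supplies the epitope, SSIEFARL, to H-2Kb. The minigene product is essentially the finished peptide, needing only transport by TAP and loading in the endoplasmic reticulum. Full-length glycoprotein B is roughly 900 residues long and is directed into the secretory pathway. Only the portion that is degraded in the cytosol, and cut in the right places, yields the epitope. With the same promoter, the minigene should therefore generate many more complexes early in infection.

Could a difference between the two virus stocks imitate this? One would have to infect substantially more cells, or affect class I presentation differently. Here the vectors share strain, promoter and insertion site, and are titred and used at equal multiplicity, so their general effects on the cell should be shared. Ordinary titration error, roughly twofold or less, is modest beside the expected difference in peptide yield, which could well be tenfold or more. Stock differences are unlikely to determine the ranking.

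The readout is well suited to the question. Splenocytes from herpes-infected mice contain glycoprotein B-specific T cells without having been primed against vaccinia. Uninfected cells define the background, and 100 nM peptide defines the approximate maximum. Brefeldin A stops new complexes from reaching the surface, so the 2-hour sample reflects about three hours of antigen delivery. That is enough for early vaccinia expression, but short enough for processing efficiency to matter. At 4 and 6 hours, the gap may narrow as the minigene response saturates and the full-length protein catches up.

At 2 hours, the minigene should activate a clearly higher percentage of CD8 T cells, possibly already approaching the peptide control, while the full-length protein should give a lower response.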